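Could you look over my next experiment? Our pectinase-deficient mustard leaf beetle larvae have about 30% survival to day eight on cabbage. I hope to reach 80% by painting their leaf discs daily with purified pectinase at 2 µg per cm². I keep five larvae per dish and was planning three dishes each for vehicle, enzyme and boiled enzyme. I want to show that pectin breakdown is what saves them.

Add a group given serum albumin at 2 µg per cm², and plan for both albumin and boiled enzyme to rescue some larvae. Your dose is tiny beside total cabbage protein, but most of that is behind walls your larvae struggle to open. Painted protein is immediately available, so enzyme versus vehicle can exaggerate the role of catalysis.

1. Use the same wetting agent in all four groups. Add a fifth, given galacturonic acid, to ask whether the breakdown product is itself nourishing.

2. Pilot the protein controls if you can. Failing that, assume 55% survival, halfway between your two figures.

3. Calculate numbers for the smallest gap you care about. For 80% power at two-sided α = 0.05, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival proportions. You need about 52 per group for 55% versus 80%, and 58 for 30% versus 55%. Try other assumptions too: controls at 45% or 65% push the harder comparison to about 160 or 135.

4. Allow for shared dishes by multiplying by 1 + (m−1)ρ, with m larvae per dish and within-dish correlation ρ. Assuming ρ = 0.1, the midpoint plan needs 17 dishes per group.

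5. Verify that boiling abolishes activity, and that the untreated enzyme works in the wetting agent and in the gut after feeding.

6. Record deaths daily and fit a Cox model that accounts for dish. Read catalysis from active versus boiled, and the protein benefit from albumin versus vehicle. If boiled beats albumin, look for residual activity or contaminants. Partial rescue by protein with none by galacturonic acid would suggest that pectinase helps by freeing cell contents.

The evidence for partial rescue covers only one species, plant and dose, with uptake unmeasured, so trust your pilot over my midpoint.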